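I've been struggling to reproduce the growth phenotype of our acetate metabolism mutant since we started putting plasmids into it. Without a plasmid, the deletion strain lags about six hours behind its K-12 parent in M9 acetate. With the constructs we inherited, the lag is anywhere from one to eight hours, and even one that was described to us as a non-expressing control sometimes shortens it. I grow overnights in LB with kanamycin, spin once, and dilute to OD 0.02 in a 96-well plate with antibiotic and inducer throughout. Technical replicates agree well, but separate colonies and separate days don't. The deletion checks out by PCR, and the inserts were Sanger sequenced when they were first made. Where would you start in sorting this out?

I'd start by sending the plasmids for whole-plasmid sequencing and, while you wait, standardizing the preculture. Agreement between technical replicates puts the variation upstream of the plate, and my first bet is the state of the inoculum. Acetate lag is very sensitive to time in stationary phase and to LB carryover, and plasmid burden changes both growth and when an overnight saturates.

Grow the cells in M9 with 0.2% glycerol or glucose, harvest at OD 0.3 to 0.5, wash twice in warm carbon-free M9, and inoculate at matched OD. Keep the acetate concentration and pH fixed, and confirm that the plasmid-free six-hour difference survives this routine, since the preculture can change it.

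Next, I'd distrust that control. Old Sanger reads say nothing about the backbone, mix-ups or later mutations. If it still contains the gene, even without a promoter or behind T7, a little host transcription could partly complement the deletion. With a high-copy T7lac vector, IPTG may raise that expression even in a strain without T7 polymerase. Use a truly empty version of the same backbone.

The third candidate is selection for suppressors or plasmid variants, which is encouraged by continuous induction. Use fresh transformants from the frozen strain and verified DNA, and titrate the inducer down. Check what the inducer brings with it too, since arabinose or an ethanol solvent can affect growth on acetate.

To separate these, run parent and mutant with no plasmid, empty vector, the inherited control and your construct, with and without inducer. Use three colonies each on two days, keeping kanamycin for plasmid carriers only. If the scatter disappears, it was probably the preculture. If only the inherited control shortens the lag, suspect expression from it. If particular colonies stay fast or slow after restreaking, move their plasmids into fresh mutant to see whether the behavior follows the plasmid or the host.

Should even the empty vector distort the lag, switch to a low-copy pSC101 vector or a single chromosomal copy under the native promoter.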